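A uniform test favours whatever is best adapted to it. In enzymatic mapping of open DNA, the temperature that serves unfixed nuclei yields less promoter signal from fixed nuclei than a hotter reaction would. Crosslinks may let the fixed material tolerate heat, although this is untested.

Similarly, attaching a peptide to an antibacterial enzyme can leave it apparently inactive in a buffer that seems to suit its parent, though it kills well in another. The reason is unknown. In each case, related materials prove to want different conditions.

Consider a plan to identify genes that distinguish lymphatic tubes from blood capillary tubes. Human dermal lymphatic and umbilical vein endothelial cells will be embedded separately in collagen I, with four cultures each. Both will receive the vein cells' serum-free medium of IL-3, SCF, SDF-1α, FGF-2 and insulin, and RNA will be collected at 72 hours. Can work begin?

Two unlike subjects share a setting chosen for one, so the other may fall short of its natural performance. With the medium acting as the inherited temperature or buffer, the lymphatic cells are at risk, and genes reflecting failed assembly could be mistaken for lymphatic identity.

On these factors alone, they mainly yield cords that appear to disassemble. To obtain open networks by 48–72 hours, supplement the first feed with forskolin (10 µM), IBMX (100 µM), SB239063 (10 µM) and tubacin (10 µM), and renew at 48 hours. Because drugs also alter expression, grow both cell types with and without them, and verify lumens in companion gels before extracting RNA.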